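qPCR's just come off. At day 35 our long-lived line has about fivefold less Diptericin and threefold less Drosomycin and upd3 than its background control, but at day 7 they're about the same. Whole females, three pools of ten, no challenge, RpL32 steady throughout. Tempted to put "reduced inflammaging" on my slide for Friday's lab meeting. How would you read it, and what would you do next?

I'd read it as a smaller rise in immune gene expression with age, provided the controls actually climb from day 7 to day 35. That fits reduced inflammaging, but I'd title the slide "Lower immune gene expression at day 35" and offer inflammaging as the hypothesis. Show individual pools relative to day 7 controls, and test the genotype by age interaction on delta Ct values.

Most likely your line is physiologically younger, which could make this a consequence of its longevity. Flies nearing death often have leaky guts and very high antimicrobial peptide expression, so one or two can dominate a pool. The line could also carry fewer bacteria, or respond less to them. Or the control may carry an unnoticed infection such as Nora virus, which is common and could explain both its higher expression and its shorter life.

Before Friday, test both lines' day 35 cDNA for Nora, A and C viruses. If either is positive, bleach embryos from both, rear on fresh food, retest, and repeat the lifespans and qPCR.

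I'd then run a Smurf assay at day 35 (2.5% Blue No. 1 in food overnight), repeat the qPCR on five or six pools of non-Smurfs, and plate surface-sterilised siblings on MRS and mannitol agar. If the gap vanishes, failing controls were driving it. If bacterial loads differ, repeat with axenic or antibiotic-treated flies. If it persists regardless, compare gut and fat body, and prick flies with heat-killed bacteria to check that they can still respond.

Lower baseline expression in virus-negative stocks with similar loads and intact induction would justify your phrase. Start ageing the flies now, with extra to sample at matched fractions of lifespan.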